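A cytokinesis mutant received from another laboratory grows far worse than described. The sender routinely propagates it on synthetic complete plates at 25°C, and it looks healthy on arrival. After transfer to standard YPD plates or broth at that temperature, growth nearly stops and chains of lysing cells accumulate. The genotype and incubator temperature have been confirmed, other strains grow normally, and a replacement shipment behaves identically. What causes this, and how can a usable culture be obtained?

The likeliest cause is that the defect depends on the medium. Some cytokinesis mutants, such as hof1Δ in W303, tolerate synthetic medium but chain and lyse in YPD even at 25°C, for unknown reasons. Restart from the original shipment on the sender's exact recipe at 25°C, use it for liquid cultures, patching and crosses too, and freeze stocks promptly. Avoid YPD survivors and unusually large colonies, which may carry suppressors. Synthetic medium can also hide defects, so compare media before calling a phenotype normal.

- If rich medium is essential, try YPD with 1 M sorbitol, streaking alongside plain YPD and synthetic complete. Rescue points to wall weakness, though sorbitol may also mask the phenotype.
- Ask whether the sender's plates omit a nutrient or use another sugar. YPD could permit loss of a covering plasmid or repress a GAL-driven gene, in which case keep their selection or carbon source throughout.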